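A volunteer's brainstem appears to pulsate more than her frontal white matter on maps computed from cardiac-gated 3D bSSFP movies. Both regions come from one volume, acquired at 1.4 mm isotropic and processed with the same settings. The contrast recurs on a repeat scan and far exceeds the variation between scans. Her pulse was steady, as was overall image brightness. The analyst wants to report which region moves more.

Tissue motion changes image intensity, and phase-based optical flow works backward from those changes to displacement. When voxels exceed roughly 1.8 mm, its estimates can be inflated, possibly because tissue and fluid share voxels. Here, however, both regions were acquired at 1.4 mm, so coarse sampling is not a concern. The analyst should proceed normally: mask structures moving more than 1.5 voxels, average peak displacement within each region, and report greater apparent displacement in the brainstem, together with the scan-rescan variability.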